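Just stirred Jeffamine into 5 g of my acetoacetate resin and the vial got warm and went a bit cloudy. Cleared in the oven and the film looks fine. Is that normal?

Yes, that's normal. The amine reacts exothermically with the acetoacetate and releases one molecule of water for each link formed. That water often separates as tiny droplets, which cloud the mix and then evaporate in the oven. A clear, bubble-free film is what you'd hope to see.

There's no need to change anything, but these points are useful for the next batch:

1. Cast soon after mixing, since the warmth means it is already curing.

2. If thicker films bubble, hold them at about 60 °C for an hour or two before the final bake so the water leaves gently.

3. If you scale up to tens of grams, add the Jeffamine in portions with a water bath handy, because larger batches get hotter and gel sooner.

To confirm the cure, soak a weighed offcut in THF overnight, dry it and reweigh it. It should swell without dissolving and typically keep about 90% or more of its mass.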